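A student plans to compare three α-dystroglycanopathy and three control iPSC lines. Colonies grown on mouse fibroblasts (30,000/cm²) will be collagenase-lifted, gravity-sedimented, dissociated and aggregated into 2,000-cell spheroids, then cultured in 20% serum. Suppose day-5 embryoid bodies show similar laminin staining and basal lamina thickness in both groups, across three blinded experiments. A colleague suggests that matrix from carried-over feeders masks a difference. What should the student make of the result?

Feeders could mask a difference only if they supplied much of the matrix and that matrix bypassed the patients' defect. At 30,000/cm², they are roughly a tenth of the cells in a well-grown culture. Collagenase lifting and sedimentation then favour colonies over loose fibroblasts, probably leaving a few tens per 2,000-cell spheroid. These are growth-arrested, so their share falls further, and both groups receive them alike. Differentiating endoderm, meanwhile, is a rich source of laminin and collagen IV.

The defect also lies in the cell's ability to bind laminin through glycosylated α-dystroglycan. A little extra mouse matrix would not restore that binding, so carry-over is an unlikely explanation. Similar staining is biologically reasonable, since β1 integrins can also anchor laminin and partly glycosylated dystroglycan may retain some function.

The student should take the result at face value: by day 5, these patient lines assemble a basal lamina comparable to that of controls in laminin staining and thickness.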